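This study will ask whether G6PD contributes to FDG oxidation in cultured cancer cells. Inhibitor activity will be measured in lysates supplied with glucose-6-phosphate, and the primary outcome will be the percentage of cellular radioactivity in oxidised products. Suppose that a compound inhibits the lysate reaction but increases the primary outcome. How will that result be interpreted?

We will base enzyme attribution on separate, immunoblot-verified G6PD and H6PD knockdowns, and will not exclude G6PD because of a drug-induced increase. Lysate inhibition can point the opposite way from cellular tracer metabolism. In HT29, DHEA and G6PDi-1 elevate uptake and the oxidised percentage, whereas drug-free G6PD depletion reduces that percentage and H6PD depletion scarcely affects it. Because findings differ among laboratories, each compound's direction will be checked against vehicle in our intact cells. G6PD will count as contributing if its knockdown lowers the outcome relative to non-targeting controls.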